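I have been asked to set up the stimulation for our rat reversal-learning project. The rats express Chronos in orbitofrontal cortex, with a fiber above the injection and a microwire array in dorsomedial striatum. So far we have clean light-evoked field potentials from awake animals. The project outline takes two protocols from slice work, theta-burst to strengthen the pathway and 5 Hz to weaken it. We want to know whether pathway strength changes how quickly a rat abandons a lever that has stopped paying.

Everything depends on those protocols changing the response, and I don't yet know that they will. Slice protocols work in some awake preparations and do essentially nothing in others. In the mouse version of this pathway, I would expect theta-burst and 5 Hz to leave responses near control levels, and minutes of 60 Hz to depress them strongly. That evidence is thin and labs get mixed results, so I have to check in our rats. Otherwise I could end up comparing the behavior of two groups with unchanged pathways.

1. I will set the power for reliable responses, starting around 8–30 mW, and give 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.
2. I will compare theta-burst, 15 minutes of 5 Hz, and five minutes of 60 Hz against time-matched rats given only test pulses, since responses can drift. Theta-burst will be four pulses at 50 Hz per burst, ten bursts at about 10 Hz, repeated ten times.
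3. I will measure peak-to-peak amplitude in the 100 ms after each pulse, keeping electrodes where this significantly exceeds the preceding 100 ms during baseline.
4. For each one-minute bin, I will calculate 100 × amplitude / mean baseline amplitude. Plasticity is the stimulated group's change minus the controls' change.
5. I will average electrodes within each rat and report a confidence interval across rats, because correlated wires exaggerate significance.

If nothing changes, I need to confirm evoked spiking and show that the response can move at all. The 60 Hz block is my best candidate for that. I will also track movement, which it can alter.

Only a protocol that passes goes into the lever task. Even then, field potentials alone won't tell me whether synapses or cortical excitability changed.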